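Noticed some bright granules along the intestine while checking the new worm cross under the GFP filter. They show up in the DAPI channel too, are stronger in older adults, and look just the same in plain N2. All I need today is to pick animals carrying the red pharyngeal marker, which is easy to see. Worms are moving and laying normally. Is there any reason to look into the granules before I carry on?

No, carry on picking. Those are almost certainly gut granules, the normal lysosome-related organelles of the worm intestine. They autofluoresce in both the DAPI and GFP channels, and intestinal fluorescence typically looks stronger in older adults. Seeing the same thing in N2 tells you it has nothing to do with your cross.

Pick on the red pharynx, ideally choosing L4 hermaphrodites, which have less background and won't have mated yet. Put them on individual plates if you want to follow segregation in the next generation.

If you later need to score a faint GFP signal in this strain, use a band-pass emission filter and keep age-matched N2 alongside for comparison.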